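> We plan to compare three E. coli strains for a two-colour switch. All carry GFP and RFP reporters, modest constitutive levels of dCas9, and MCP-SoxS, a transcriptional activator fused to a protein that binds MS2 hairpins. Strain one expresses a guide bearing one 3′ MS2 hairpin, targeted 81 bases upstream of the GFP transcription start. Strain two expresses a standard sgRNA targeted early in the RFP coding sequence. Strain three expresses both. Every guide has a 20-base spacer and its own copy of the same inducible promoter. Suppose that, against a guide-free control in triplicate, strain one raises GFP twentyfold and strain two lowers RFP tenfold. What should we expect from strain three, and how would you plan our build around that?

Let's start from the two fluorescence readings in strain three. Each depends on a guide being made, surviving, loading into dCas9 and occupying its target, and GFP also needs MCP-SoxS recruited. Twentyfold up and tenfold down will carry over only if adding the other guide leaves those steps alone.

The targets are separate, so the complexes shouldn't obstruct each other on DNA. The standard guide has no MS2 hairpin, so it can't steal activator. An extra promoter copy could titrate its regulator, but that is probably a small effect. What the guides certainly share is a modest supply of dCas9, and neither single-guide strain tests that competition.

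Would they split it evenly? Matching promoters and spacer lengths suggests so, but that only roughly matches production. One guide has a 3′ extension, which can alter folding, lifetime and loading. My general understanding of these scaffolds, rather than anything your numbers prove, is that the plain sgRNA is likely to be the stronger competitor, though results on this differ between labs. The hairpin guide could work beautifully alone and still lose most of its dCas9 in company. Because loaded guides exchange slowly, it would have little chance of winning it back.

More induction would raise both competitors together, and more dCas9 risks toxicity. Giving both guides the same scaffold addresses the imbalance more directly. Would a hairpin on the RFP guide turn it into an activator? That is unlikely, since SoxS needs a suitable position upstream of a promoter, while dCas9 in the coding sequence should still block elongation. It would take up some MCP-SoxS, which is a risk, but probably the smaller one.

So I expect strain three, as drawn, to keep most of its RFP repression while activating GFP well below twentyfold. I'm fairly confident of the direction, though not the size. I would build the switch with the same single-MS2 scaffold on both guides, using that RFP guide in strain two as well so the comparison stays matched. Expect some loss from sharing even then, but a more balanced switch.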